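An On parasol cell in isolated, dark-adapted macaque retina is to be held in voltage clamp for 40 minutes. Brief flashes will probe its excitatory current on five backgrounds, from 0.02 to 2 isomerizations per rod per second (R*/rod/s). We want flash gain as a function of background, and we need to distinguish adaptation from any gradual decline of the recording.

Write measured gain, response divided by flash strength, as h(t)G(I), where h represents recording health and I is background. Darkness adds a suppression factor s, slightly below one, which depends on flash strength and appears to rise after light exposure, even with negligible bleaching.

Two dark blocks therefore give the ratio (h₂/h₁)(s₂/s₁), so rising s can conceal falling h. Dim light relieves the suppression, making s approximately one and leaving h₂/h₁ alone.

Hence, finish all dark measurements before any background. Then track drift with fixed flashes near 0.05 R*/rod/s, immediately and after each test level.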